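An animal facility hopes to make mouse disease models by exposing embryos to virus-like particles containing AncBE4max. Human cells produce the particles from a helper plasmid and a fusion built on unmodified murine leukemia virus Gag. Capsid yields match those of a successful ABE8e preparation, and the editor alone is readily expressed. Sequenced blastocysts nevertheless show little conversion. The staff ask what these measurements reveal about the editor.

Begin with what each measurement counts. If 20% of p30 capsid protein is particle-associated and each particle contains 1,800 copies, particle number is N = 0.2 × p30 molecules / 1,800. The helper supplies capsid without editor, so normal N says little about cargo. For E packaged editor molecules, average loading is E/N.

Sequencing reflects both that loading and the effectiveness of each molecule. Low conversion alone therefore cannot implicate the deaminase or repair, and a rapid enzyme such as ABE8e may succeed at low E/N.

Now trace E backward. Every packaged editor began as a Gag fusion, so Gag's native coding sequence can constrain E however well the editor expresses separately. Synonymous changes let you test this without altering the enzyme.

Accordingly, humanize the codons of the fusion's Gag to suit the producers, retaining everything else. Make both versions concurrently, estimate E by Cas9 ELISA, run dose curves, and compare several loci at matched N. Cargo can rise about twofold, and an accompanying editing gain shows that supply was limiting. Embryo evidence is sparse, and editing there may remain low because of other barriers.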